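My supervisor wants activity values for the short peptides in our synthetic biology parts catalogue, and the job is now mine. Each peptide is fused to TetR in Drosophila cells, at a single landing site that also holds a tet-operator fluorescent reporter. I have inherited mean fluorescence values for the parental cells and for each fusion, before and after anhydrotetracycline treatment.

I cannot assign those values yet. The drug dislodges TetR along with the peptide, so the lost signal could belong to either. TetR alone can drive a reporter in Plasmodium berghei, and I do not know whether it does in our cells. I will put one copy of unfused TetR into that site, matching promoters, reporter and protein level. Each catalogue value will be (fusion − parental) / (TetR-only − parental), measured without drug, or fusion minus TetR-only if the denominator approaches zero. Only peptides significantly above TetR-only across independent experiments get listed as active.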